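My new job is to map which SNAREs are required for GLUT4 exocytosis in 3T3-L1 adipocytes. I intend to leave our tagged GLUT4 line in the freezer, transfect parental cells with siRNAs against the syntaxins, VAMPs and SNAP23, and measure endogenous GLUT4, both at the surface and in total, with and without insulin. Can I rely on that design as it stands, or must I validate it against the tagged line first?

Yes, I can rely on it, and it needs no reporter comparison. The reporter is what would need validating. At least one tagged 3T3-L1 line largely misses knockdown effects seen in parental cells, even though it has only about twice the GLUT4, fractionates normally and responds to Akt inhibition. With such a line I could write off a necessary SNARE as redundant.

I will serum-starve for 2 h in bicarbonate-buffered medium and give 0, 0.5 or 100 nM insulin for 20 min. Then I will stain live cells with LM048 at 10 µg/ml for 2 h at 4°C, fix in 4% paraformaldehyde and add a fluorescent anti-human secondary.

The total measurement has to stay, because surface staining also falls when there is less GLUT4 protein. A drop in surface/total relative to non-targeting siRNA is what points to trafficking. This assay finds most known regulators but misses some, Akt1/2 among them, so I will describe negatives as having no detected effect.

I am going ahead in parental cells as planned.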